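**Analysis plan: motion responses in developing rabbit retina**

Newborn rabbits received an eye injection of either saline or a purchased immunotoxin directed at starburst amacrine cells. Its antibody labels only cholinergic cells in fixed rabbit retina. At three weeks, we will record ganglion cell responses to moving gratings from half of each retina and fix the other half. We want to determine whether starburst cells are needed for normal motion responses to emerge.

These recordings will come from whatever circuit remains after living, immature cells have taken up the conjugate. Fixed-tissue staining reports binding and cannot predict that uptake or each cell's vulnerability. Horizontal cells can be depleted as heavily as the target while most ganglion cells survive and photoreceptors look normal. Our priority is therefore to count across the entire retinal depth.

1. We will cut vertical sections from the halves fixed at recording, matching eccentricity between groups.

2. We will establish marker patterns in control rabbits, then stain adjacent sections for ChAT to identify starburst cells, calbindin to reveal horizontal cells and other classes, and Brn3a to identify ganglion cells. The calbindin series will be kept even if tissue runs short.

3. We will tally each class separately by shape and position, seeking horizontal cells at the outer edge of the inner nuclear layer. A combined calbindin count could conceal their disappearance. DAPI will provide retinal thickness.

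4. We will obtain one density per class per animal, in cells per millimeter, and calculate loss as 1 − (treated density / control density). Each loss will be reported with its confidence interval beside the starburst loss. A nonsignificant reduction will not be called sparing.

5. We will check any unexpected deficit with a second marker, since surviving cells may simply express less of the first.

6. If another class is substantially reduced, or horizontal cells cannot be counted, we will ascribe altered motion responses to the treatment and describe the starburst contribution as unresolved. Resolving it would take an independent, more selective manipulation.

Evidence for horizontal cell loss is limited, and its mechanism and physiological consequences are unknown. Rabbits may show different collateral damage or none, and these counts will tell us which applies.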